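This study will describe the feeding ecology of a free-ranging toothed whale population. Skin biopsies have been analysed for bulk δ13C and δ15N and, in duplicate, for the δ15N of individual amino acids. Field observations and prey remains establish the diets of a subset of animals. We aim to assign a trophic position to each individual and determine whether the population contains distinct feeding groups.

**Screening.** We will exclude peaks below the size at which duplicates start to disagree.

**Estimation.** Trophic position will come from proline and phenylalanine: TP = 1 + (Pro − Phe − 3.1)/4.5. The conventional glutamic acid equation assumes more enrichment per step than whales show and can fall two levels short.

**Validation.** Because performance varies among laboratories and species can come out in the wrong order, all further use depends on the known-diet subset. Their expected TP is one plus mean prey TP, weighted by dietary share. A large mismatch will disqualify the estimates.

**Reporting.** We will state an uncertainty of about 1.5 levels near TP 4 and restrict contrasts to one population and tissue, where much of the error is common to all animals.

**Feeding groups.** Neither TP nor threonine dependably reveals modest dietary differences. We will therefore apply complete-linkage clustering to Euclidean distances among untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values. Animals with established diets will identify the clusters.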